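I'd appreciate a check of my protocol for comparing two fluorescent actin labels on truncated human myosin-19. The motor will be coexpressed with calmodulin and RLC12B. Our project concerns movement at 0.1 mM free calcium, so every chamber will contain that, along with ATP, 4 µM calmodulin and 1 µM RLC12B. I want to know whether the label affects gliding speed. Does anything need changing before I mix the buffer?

Your buffer can stay as written. The ingredient worth a second look is the free RLC12B, because it is a problem in EGTA. People include it after a heavily washed EGTA pulldown enriches RLC12B but not calmodulin, which a parallel calcium pulldown reveals. In EGTA the motor actually needs added calmodulin for full speed, and 1 µM RLC12B then cuts that speed by close to a third. Such assays should get 4 µM calmodulin without additional RLC12B.

Your chambers, though, hold 0.1 mM free calcium. At that level the calcium slows the motor without stopping it, and the RLC12B causes no detectable further slowing. You are already supplying calmodulin, and calcium is the condition you mean to study, so there is nothing to remove.

Use one motor preparation and one batch of buffer for both labels. Keep the temperature and surface loading the same, track filaments in replicate chambers, and report the speeds together with the calcium and light-chain concentrations. Mix the buffer with the RLC12B in it and start filming.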